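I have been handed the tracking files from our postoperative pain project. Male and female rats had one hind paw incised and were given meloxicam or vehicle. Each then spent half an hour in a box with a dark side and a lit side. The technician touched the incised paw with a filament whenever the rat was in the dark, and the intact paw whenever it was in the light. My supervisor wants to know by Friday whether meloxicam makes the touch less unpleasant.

My first impulse is to average time in light by treatment. But that only works if untreated rats learned to leave the dark, and I don't yet know that for either sex. In mice, one protocol can produce avoidance in males and none in females while their totals look alike. If half my rats had no avoidance for meloxicam to reduce, I would report about half the effect present in the others. The mouse evidence is thin and may not carry over to rats, so my own controls must settle it.

I'll write down the rules before opening the files.

1. I'll compute percent time in light in six separate five-minute bins and plot every rat by sex and treatment. Running totals are too autocorrelated for this.
2. Each rat's shift will be bin six minus bin one, which separates learning from its initial preference.
3. I'll fit a mixed model with treatment, sex, bin and all interactions, with bins repeated within rat. A sex-by-bin interaction would warn me off pooling, though our groups could easily miss one.
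4. The deciding check is whether vehicle males and vehicle females each favor the dark overall yet move progressively toward the light. I need each mean shift, its confidence interval and the number of rats rising.
5. A sex that fails gets plotted and labeled inconclusive. I'll pool only if both pass and look similar.
6. Where the test worked, I'll estimate drug shift minus vehicle shift with an interval. A negative difference means less avoidance. Significance in controls alone won't do.
7. I'll inspect crossings for sedation, remembering that they can track time in light, and request withdrawal thresholds, since reduced sensation could also explain reduced avoidance.

If females fail, I can't say they hurt less or drop them. I'll propose piloting stronger stimulation in both sexes, with sham and unstimulated controls, and sizing the repeat from that variability.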